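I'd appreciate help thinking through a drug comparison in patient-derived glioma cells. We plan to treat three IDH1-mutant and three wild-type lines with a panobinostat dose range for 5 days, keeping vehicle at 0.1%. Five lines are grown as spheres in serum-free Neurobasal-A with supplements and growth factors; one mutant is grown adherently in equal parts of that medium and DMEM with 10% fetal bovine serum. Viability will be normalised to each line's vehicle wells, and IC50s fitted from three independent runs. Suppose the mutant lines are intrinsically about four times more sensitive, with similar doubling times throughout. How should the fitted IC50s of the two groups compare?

The mutant lines should give IC50s roughly a quarter of the wild-type values, with the usual scatter between lines.

The adherent mutant is the one I would think twice about, since serum can bind drug and attachment can alter drug access and cell state. Its medium contains only 5% serum after mixing, however, and the usual serum-free supplements already contain albumin, so the difference in free panobinostat should be modest. Five days also gives this small, permeable drug ample time to enter spheres.

Any effect is also confined to one of three mutants. If its IC50 moved twofold, the mutant geometric mean would move about 1.26-fold, leaving a group difference of roughly three- to fivefold. Erasing the difference in geometric means would take a 64-fold rise in that one line, which is implausible from this change of medium. The other two mutants share the wild-type culture conditions, and similar doubling times keep growth rate from skewing the comparison.

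Fit each line separately and compare log IC50s across lines, expecting about fourfold lower values in the mutants.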